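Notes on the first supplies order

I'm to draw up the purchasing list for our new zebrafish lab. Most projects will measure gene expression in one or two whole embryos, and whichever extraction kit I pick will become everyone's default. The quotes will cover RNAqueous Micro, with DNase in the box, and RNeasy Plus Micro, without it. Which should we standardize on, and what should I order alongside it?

The included enzyme is tempting, but what I need is RNA with little genomic DNA. At our input, RNeasy's gDNA Eliminator column leaves hardly any. RNAqueous stays contaminated after its DNase and keeps some even through a second digest.

I also want a sensitive acceptance test: qPCR on 2 ng of RNA without reverse transcription, beside water and genomic DNA controls. The gene elfa alone can miss traces, so I need the multicopy repeat loopern4 too.

I'll order RNeasy Plus Micro, both primer pairs, and Heat&Run for samples where elfa amplifies or the repeat is strong.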